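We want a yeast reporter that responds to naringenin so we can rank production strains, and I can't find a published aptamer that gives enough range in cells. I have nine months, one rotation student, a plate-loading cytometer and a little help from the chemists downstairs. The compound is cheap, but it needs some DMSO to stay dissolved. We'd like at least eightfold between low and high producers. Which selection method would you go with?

I'd skip aptamer selection and optimize a sensor based on FdeR, a bacterial naringenin-responsive transcription factor that already works in yeast. Eightfold will probably take tuning, but new aptamer switches often start at two- to fourfold and could consume your nine months.

Spend two months building a published design, with integrated GFP and a constitutive red protein for normalization. Then screen a few hundred variants on your cytometer, varying operator position, core promoter and FdeR expression. Test 0 to 500 µM naringenin with DMSO constant at 1% or less. If range is still short, mutagenize FdeR and book a sorter for alternating bright-with-ligand and dim-without sorts. Reserve the last two months for validation.

First, ask the chemists to measure your best and worst producers by HPLC, because you need eightfold across those concentrations, and a saturated sensor ranks nothing. Check p-coumaric acid for cross-reaction, and grow strains in separate wells, since naringenin passes between cells.

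If FdeR disappoints by month four, try the TtgR repressor, or assay diluted supernatants with an E. coli FdeR sensor. For a few hundred strains, HPLC alone may do. If it must be RNA, use six to eight rounds of Capture-SELEX followed by sorting in yeast, which avoids immobilizing the ligand. Include matched DMSO in the washes. Capture can miss strong switches that fold up their docking sequence, so if the chemists can couple naringenin to resin without masking its binding groups, consider a parallel column selection and sort its late pools too, though the payoff is uncertain.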